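Does a band of the right size contain the right molecule? One antibody against the protein RUFY1 gives bands matching both its long and short forms in HeLa extracts. Yet the lower band survives RUFY1 depletion, because another protein runs there. Adding the bands exaggerates abundance.

Likewise, a reverse transcriptase can jump to the intended second template or to another copy of its first, making products of similar length. Counting by length exaggerates the intended jump. Each measurement pools different molecules under the expected name.

Consider this request to our facility.

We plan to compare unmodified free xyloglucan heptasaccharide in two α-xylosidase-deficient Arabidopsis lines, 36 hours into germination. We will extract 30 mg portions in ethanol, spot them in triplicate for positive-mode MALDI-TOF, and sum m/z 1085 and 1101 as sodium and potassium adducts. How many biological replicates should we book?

This sum also trusts size to establish identity, so anything of matching size enters every replicate. Your 1101 peak is the mixed band: it can include an oxidized sugar's sodium adduct. You would overstate the unmodified form, however many samples you ran.

These seeds can contain substantial oxidized sugar, so book a high-resolution negative-mode LC-MS/MS pilot first. We will look for 1061.341 and 1077.336, a 15.995 Da gap that potassium cannot explain, and check that the heavier ion loses 136 Da in place of 120. Integrate the forms separately against sucrose, provided that it is stable, and choose your replicate number from the variation in the unmodified form.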